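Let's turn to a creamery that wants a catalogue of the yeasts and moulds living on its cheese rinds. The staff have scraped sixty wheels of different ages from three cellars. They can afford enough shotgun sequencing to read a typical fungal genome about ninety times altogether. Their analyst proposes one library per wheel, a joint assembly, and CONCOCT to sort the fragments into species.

Now, that's just one-and-a-half-fold per wheel. Scarcer fungi leave fragments with zero reads by luck. Add a pseudocount, take logarithms, and CONCOCT can mistake luck for biology.

So give it ten very different wheels at ninefold, each with its own coverage column. Or keep sixty and fit a multinomial mixture, grouping fragments by how their raw reads divide among wheels. That model expects sparse counts, so more wheels help.

Not every group sees this penalty. Simulate a rind community, try both designs at equal cost, and see which sorts the fragments correctly.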